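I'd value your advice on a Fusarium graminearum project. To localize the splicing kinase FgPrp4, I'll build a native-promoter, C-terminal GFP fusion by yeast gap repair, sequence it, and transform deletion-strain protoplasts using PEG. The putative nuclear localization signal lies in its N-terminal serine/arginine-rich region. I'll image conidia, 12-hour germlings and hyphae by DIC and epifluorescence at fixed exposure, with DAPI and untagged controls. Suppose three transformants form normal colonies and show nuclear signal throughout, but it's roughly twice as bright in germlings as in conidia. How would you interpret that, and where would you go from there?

GFP tagging was established on proteins that tolerate an added domain, in aerated cells where the fluorophore matures. Your cells meet the second condition, so the first question is whether the tag disturbs FgPrp4. It sits at the opposite end from the putative localization signal, though nearer the kinase domain. Given the severe growth defect expected from losing this kinase, normal colonies argue strongly that the fusion works. Suppressors can arise in slow-growing splicing mutants, but they would have to restore normal growth in all three transformants, which is much less likely than complementation. Free GFP would also spread through the cytoplasm instead of concentrating in nuclei.

Comparing brightness relies on similar optics and nuclear geometry, which conidia and germlings only approximately share. Nuclear size, focus, background and cell-cycle state could account for a good part of a twofold difference. A real rise is also plausible as transcription and splicing accelerate after germination. Neither possibility changes the localization.

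I'd conclude that FgPrp4-GFP is functional for vegetative growth and nuclear at all three stages, as expected for a splicing kinase, with a modestly stronger signal in germlings. That doesn't yet demonstrate stage-specific regulation or import. To pursue it, measure background-subtracted, integrated nuclear fluorescence from z-stacks against a tagged histone, and use an anti-GFP blot to check abundance and fusion integrity. Then mutate the putative signal or delete the serine/arginine-rich region in the same construct, and score both localization and rescue, since that region could affect function independently of import.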